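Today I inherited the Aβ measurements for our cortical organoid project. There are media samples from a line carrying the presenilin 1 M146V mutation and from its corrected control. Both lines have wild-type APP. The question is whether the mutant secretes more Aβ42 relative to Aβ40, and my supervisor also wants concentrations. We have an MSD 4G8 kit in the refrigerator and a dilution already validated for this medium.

The obvious move is to use the kit we have and read everything against its human calibrators. Is there any reason to hesitate because one line is mutant?

There would be if the mutation changed the peptide where an antibody binds. Arctic Aβ, for example, has a substitution inside the 4G8 epitope. With that material I would compare detectors on pooled samples, since the map would not reveal which was more sensitive, and I would question concentrations based on ordinary standards.

Here the mutation is in presenilin, and APP is wild type. The enzyme may cut in different proportions, but the Aβ40 and Aβ42 it releases are the same molecules as those from the control and in the calibrators. The antibodies have no altered site to contend with.

I will therefore run the 4G8 kit in duplicate at our validated dilution, with both lines on each plate. After confirming that readings are in range, I will correct for dilution and report concentrations and Aβ42/Aβ40. I need no second kit or special standards.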